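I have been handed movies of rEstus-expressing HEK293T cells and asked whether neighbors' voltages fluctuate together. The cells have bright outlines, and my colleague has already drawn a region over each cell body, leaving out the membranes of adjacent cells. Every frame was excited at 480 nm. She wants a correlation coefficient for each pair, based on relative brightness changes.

I will keep her cell-body regions and extract ΔF/F from them. Including interiors would worry me if I were converting F480/F400 into millivolts, because internal sensor can be bright at 400 nm and make cells seem depolarized. That job would need membrane pixels alone.

These movies use only 480 nm, so there is no 400 nm denominator to inflate. Her regions also exclude neighboring membranes, which could otherwise create false synchrony. I will discard the first second, subtract background, allow for bleaching, and correlate the normalized traces as usual.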